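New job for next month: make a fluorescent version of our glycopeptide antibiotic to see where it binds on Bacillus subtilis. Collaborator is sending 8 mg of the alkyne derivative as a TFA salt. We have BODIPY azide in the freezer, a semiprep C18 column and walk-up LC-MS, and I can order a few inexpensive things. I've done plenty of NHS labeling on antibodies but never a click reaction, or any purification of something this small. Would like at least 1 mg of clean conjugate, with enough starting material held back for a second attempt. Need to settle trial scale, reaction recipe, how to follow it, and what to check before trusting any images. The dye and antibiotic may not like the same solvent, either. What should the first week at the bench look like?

Plan on 0.2 mg trials and one 3 mg preparation, which should give over 1 mg and leave half your material.

1. On day one, record LC-MS traces of both partners and check solubility in 1:1 DMSO/water, adding DMSO if the dye precipitates. Have copper sulfate, THPTA, sodium ascorbate and aminoguanidine ordered beforehand.
2. On day two, try 1 mM alkyne (about 100 µL, counting the TFA in its weight), 1.5 mM azide, 1 mM copper premixed with 5 mM THPTA, and 5 mM aminoguanidine, buffered with 50 mM HEPES at pH 7. Add fresh ascorbate last, to 10 mM, then cap and keep dark. Include the ligand from the start, since glycopeptides bind copper and may trap the catalyst. How much this matters varies, so check conversion before scaling up.
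3. Sample at 30 minutes and two hours, watching 280 nm, the dye's absorbance and multiply charged ions for the summed masses. If it stalls, double the copper and ligand and add more ascorbate, or try another ligand such as 2,2′-bipyridine.
4. On days three and four, scale up, add EDTA, dilute as far as solubility allows and purify with 10 to 70% acetonitrile over 30 minutes. Use 0.1% formic acid, since TFA can degrade BODIPY. Inject a small portion first, keep every fraction and lyophilize promptly.
5. On day five, confirm mass, purity above 95% and absence of free dye. Quantify by absorbance.

Before trusting images, compare MICs with the parent and run unstained, dye-only and excess-parent controls. Start near 1 µg/mL, mixed 1:1 with unlabeled antibiotic, and expect septal and weaker sidewall staining.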